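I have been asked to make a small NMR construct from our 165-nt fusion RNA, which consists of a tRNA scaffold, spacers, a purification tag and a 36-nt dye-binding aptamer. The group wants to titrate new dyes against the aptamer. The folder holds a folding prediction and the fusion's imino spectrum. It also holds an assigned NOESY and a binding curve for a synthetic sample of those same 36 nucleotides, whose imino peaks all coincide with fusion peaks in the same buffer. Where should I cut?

Imino peaks arise when G and U imino protons are protected from exchange with water, usually by base pairing, so their positions give me a fingerprint of the fold.

Choosing ends becomes difficult when that fingerprint is unassigned and only a model says where the domain stops. A cut may then leave a strand free to mispair, or remove a terminal residue needed for an unseen contact. In that position I would make a 10-nt deletion series, carry on below any failures, and refine the ends one residue at a time.

Here, though, these exact 36 nucleotides have already been measured alone. They bind dye, their pairing is assigned, and their peaks match the fusion. Both ends have therefore passed the test that such a search would apply, and nobody needs anything smaller.

I will order the aptamer with its existing boundaries, using chemical synthesis again so that the ends are identical. After a routine 1D check of the new batch against the old spectrum, I will start the titrations.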